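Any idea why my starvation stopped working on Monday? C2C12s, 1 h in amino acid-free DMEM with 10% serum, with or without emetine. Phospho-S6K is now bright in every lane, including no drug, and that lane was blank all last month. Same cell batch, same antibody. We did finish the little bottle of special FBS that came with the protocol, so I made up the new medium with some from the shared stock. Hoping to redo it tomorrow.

It's almost certainly the serum. The little bottle was probably dialyzed FBS, and ordinary FBS at 10% brings enough amino acids to keep S6K phosphorylated. Check the old label or protocol, then make fresh medium with dialyzed FBS (a lab doing SILAC or metabolic tracing may lend you some). Rinse the cells twice with it before starting the hour.

If you can't find any, dialyze some stock overnight at 4 °C against 100 volumes of PBS (3.5 to 10 kDa cutoff, two or three changes) and filter sterilize it. Include a well without serum or amino acids tomorrow. If that is bright too, check the base medium.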